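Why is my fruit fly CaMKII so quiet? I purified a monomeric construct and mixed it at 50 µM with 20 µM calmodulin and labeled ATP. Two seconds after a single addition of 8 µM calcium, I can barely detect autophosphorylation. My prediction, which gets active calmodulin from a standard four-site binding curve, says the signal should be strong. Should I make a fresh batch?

Check the prediction first. A binding curve assumes equilibrium, and with scarce calcium and a two-second reaction it can overstate phosphorylation around a hundredfold. The likely cause is that ions are scattered over many calmodulins, whose fast N-lobes and slow C-lobes are rarely filled simultaneously. Ignoring kinase binding by partly loaded calmodulin pushes the answer down, but only severalfold.

Replace the curve with rate equations for zero, one or two ions on each lobe, giving nine free and nine kinase-bound states. Hold total calcium at 8 µM, and make the affinities around each binding cycle thermodynamically consistent. Let occupied subunits pair and phosphorylate, starting with about 1 per second for four-ion calmodulin and 10 to 20 times less for one full lobe. Integrate to two seconds and confirm that four-ion species never total more than 2 µM.

That hundredfold figure rests on simulations, and fly constants may differ, so compare both calculations with your own values. You can also test the batch directly by giving it saturating calcium for a minute.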